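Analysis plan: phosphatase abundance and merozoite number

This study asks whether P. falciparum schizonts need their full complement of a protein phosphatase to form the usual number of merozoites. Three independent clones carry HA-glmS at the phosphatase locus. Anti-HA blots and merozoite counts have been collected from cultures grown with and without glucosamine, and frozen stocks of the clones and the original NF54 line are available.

We will use unmodified NF54 as the reference for both expression and merozoite counts, testing it beside the clones, stage-matched, with and without glucosamine. Insertion alone can alter expression, and halving a doubled baseline would leave no deficit. Because anti-HA cannot detect the parental phosphatase, we will quantify it by targeted mass spectrometry. We will report, with confidence intervals, B (untreated clone / untreated NF54), r (treated clone / untreated clone) and the fraction of wild type remaining, W = B × r. If W is near one, normal counts will be considered inconclusive and will prompt stronger depletion.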